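Lipid staining of whole insect glands is supposed to reveal which species store fat in their secretions. In some, however, the gland wall shuts out the dye, and a full cavity looks empty in every specimen. Piercing the wall lets the contents stain.

Spectroscopists use a dissolved radical to amplify magnetic resonance signals from fungal walls. Intact mycelium can steep indefinitely without benefit, probably because its tightly packed polymers keep the radical at a distance. Grinding it in the solution brings up the signal.

Neither repetition nor patience substitutes for contact with the target.

**Exercise**

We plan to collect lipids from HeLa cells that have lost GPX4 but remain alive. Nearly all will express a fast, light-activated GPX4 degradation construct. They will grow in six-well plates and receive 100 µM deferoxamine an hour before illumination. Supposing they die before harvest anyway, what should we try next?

**Solution**

Protection here depends on an additive passing an intact boundary, and poor passage can make a sound strategy look useless. Deferoxamine matches the dye and radical, the plasma membrane matches the walls, and internal iron is probably the unreached target. We might abandon chelation needlessly.

Deferoxamine can stop death spreading, but nearly all these cells are triggered directly, and such cells can die despite eight hours of pretreatment. Other groups' results are mixed, so run a pilot comparing chelators.

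Since we need unbroken cells, the chelator must enter by itself. Try 2,2′-bipyridyl, dissolved at 15.6 mg/mL in DMSO and diluted 1:1000 to 100 µM. Add it around 30–60 minutes before light and maintain it until harvest. Use unlit wells to find a tolerated duration, and verify that the cells it protects have still lost GPX4.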